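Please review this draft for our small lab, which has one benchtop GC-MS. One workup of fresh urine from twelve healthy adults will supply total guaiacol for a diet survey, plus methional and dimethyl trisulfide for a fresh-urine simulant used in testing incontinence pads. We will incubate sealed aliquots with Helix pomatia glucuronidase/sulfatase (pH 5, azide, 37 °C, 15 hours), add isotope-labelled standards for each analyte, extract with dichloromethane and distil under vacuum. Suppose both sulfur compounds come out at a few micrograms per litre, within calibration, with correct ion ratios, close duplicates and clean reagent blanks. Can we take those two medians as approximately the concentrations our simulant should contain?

Using the medians requires that the peaks are correctly identified, that they are accurately measured, and that the urine held the same amounts when voided as when the standards were added. Ion ratios, calibration and duplicates support the first two points. Labelled standards also correct for losses during extraction and distillation, but they enter only after 15 hours at 37 °C.

That incubation is needed to release conjugated guaiacol, and it gives sulfur chemistry time to proceed. Urine contains methionine on the order of a milligram per litre, along with dicarbonyls and trace metals that can promote its degradation to methional. Converting only a few tenths of a percent would yield micrograms per litre, the entire measured signal. Methional can in turn release methanethiol, a precursor of dimethyl trisulfide under oxidizing conditions. The snail preparation is also a crude mixture whose side activities may supply further precursors. The actual yields are unknown, and loss of these reactive compounds during incubation is possible too.

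None of the checks excludes this. Azide suppresses microbial growth without stopping such chemistry, and sealing only prevents escape. Reagent blanks lack the urinary precursors, duplicates would reproduce the same reaction, and newly formed methional has the same ion ratios as native methional. Taking a median across twelve donors cannot remove a bias shared by every sample. Since both compounds are potent odorants, a severalfold error could have pads being tested against the smell of aged urine.

The risk that these medians reflect the incubation is too substantial to use them for the simulant. The hydrolysed workup should be kept for guaiacol, while the sulfur targets should come from separate aliquots of fresh urine, spiked with the labelled standards at collection and extracted promptly in the cold without enzyme or incubation, then run on the same GC-MS.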